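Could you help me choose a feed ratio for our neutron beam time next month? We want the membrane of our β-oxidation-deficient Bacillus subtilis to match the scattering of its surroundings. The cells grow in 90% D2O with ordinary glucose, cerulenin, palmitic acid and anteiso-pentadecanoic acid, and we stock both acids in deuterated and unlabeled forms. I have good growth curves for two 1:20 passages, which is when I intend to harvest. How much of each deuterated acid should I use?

Most people would first average the scattering of the feed, assuming that two passages leave just 0.25% native chains. That could spoil your match. The figure assumes an immediate, complete stop to synthesis, whereas clearance can take far longer. Cells also choose their own ratio of the two acids.

1. Reserve time for five to eight passages to cover clearance and adaptation. Evidence for this range is limited, so rehearse the preparation now.

2. Titrate your cerulenin batch, starting near 50 µg/mL, to find a dose that stops growth unless fatty acids are supplied. Add it freshly prepared, just before inoculation.

3. Use cells adapted stepwise to D2O. Supply each acid at 8 mg/L with 10 g/L fatty-acid-free serum albumin, and dilute 1:20 whenever the OD600 reaches 0.8–1.0.

4. Accompany each passage with a cerulenin culture lacking fatty acids. If it grows, inhibition has failed. If it does not, slight synthesis remains possible.

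5. Analyze fatty acid methyl esters by GC/MS at every passage. This step matters most. Follow the iso-branched chains and anteiso-17:0, which you never supplied. Chains made in your medium will be partly deuterated, giving broader, earlier peaks than unlabeled chains, and their spectra will separate homemade palmitate from fed palmitate.

6. Continue until native chains are undetectable or too scarce to disturb your match. Recheck the inhibitor if they level off.

7. Calculate the average labeling as the sum of each chain's measured mole fraction times its deuterium content. Use that composition to calculate scattering length density, then adjust the labeled share of each acid toward your target.

8. Analyze the actual beam sample too, since its ratio may differ from the rehearsal.

If you must harvest early without analysis, give the passage count and say that an unknown amount of native material may remain.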